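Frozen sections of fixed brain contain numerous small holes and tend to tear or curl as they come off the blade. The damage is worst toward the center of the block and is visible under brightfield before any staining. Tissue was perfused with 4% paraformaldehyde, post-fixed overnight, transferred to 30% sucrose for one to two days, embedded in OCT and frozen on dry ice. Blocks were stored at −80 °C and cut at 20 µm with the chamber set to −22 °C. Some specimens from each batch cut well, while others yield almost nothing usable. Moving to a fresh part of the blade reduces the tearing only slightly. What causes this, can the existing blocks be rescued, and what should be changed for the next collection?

This is most likely ice crystal damage from incomplete cryoprotection and slow freezing. The center is the last part to take up sucrose and the last to freeze, and a fixed one to two days would leave some specimens equilibrated and others not. Check whether the bad blocks were larger or had failed to sink. Poor perfusion can contribute, so also note any brains that were pink or soft.

Existing holes are permanent, but you can often improve the cutting:

- Let blocks equilibrate in the cryostat for 30 to 60 minutes, then try −18 °C with a new blade, a slow stroke and an adjusted anti-roll plate. Cracks parallel to the blade suggest that the block is too cold, whereas smearing suggests it is too warm.
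- Cut at 30 to 40 µm and collect free-floating, or use tape transfer for fragile sections.
- As a last resort, thaw one poor block in cold 30% sucrose, remove the OCT, equilibrate for two to three days and refreeze rapidly. This may reduce tearing, but damaged regions will remain unreliable for morphology or intensity measurements.

For the next collection, keep the fixation and change the later steps:

- Use 15% and then 30% sucrose in PBS at 4 °C, with at least ten tissue volumes and gentle rocking. Wait for sinking at each step and allow another day in 30%. Whole mouse brains often need two to three days in 30%, and rat brains longer.
- Divide large brains into slabs about 5 mm thick if the anatomy allows.
- Blot off surface sucrose, leave the tissue in OCT for 20 to 30 minutes and use a small mold.
- Freeze in isopentane cooled with dry ice to about −50 °C, removing the block once it is solid to avoid cracking. Powdered dry ice packed around the mold is a reasonable alternative.
- Store blocks airtight at −80 °C.

Take one spare brain through to sectioning before committing the cohort.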